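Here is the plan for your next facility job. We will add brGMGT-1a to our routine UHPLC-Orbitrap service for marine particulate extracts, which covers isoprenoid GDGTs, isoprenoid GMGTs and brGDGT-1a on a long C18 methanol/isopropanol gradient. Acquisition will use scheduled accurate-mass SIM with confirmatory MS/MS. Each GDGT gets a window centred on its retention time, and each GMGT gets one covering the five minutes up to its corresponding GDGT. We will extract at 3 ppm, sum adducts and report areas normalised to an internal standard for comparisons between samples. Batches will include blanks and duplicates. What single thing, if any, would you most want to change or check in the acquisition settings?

The settings that matter most are those that cannot be repaired after acquisition. A 3 ppm tolerance is reasonable for a calibrated Orbitrap and can be widened in reprocessing. Differences in response between compounds are acceptable because normalised areas are being compared between samples, while blanks and duplicates cover carryover and precision.

Identity needs more thought. The bridge between the alkyl chains removes two hydrogens, as does a cyclopentane ring, so brGMGT-1a and brGDGT-1b share a formula and a protonated ion near m/z 1019.99. Accurate mass cannot separate them, but the planned MS/MS should, since the bridged compound cannot readily lose a single alkyl chain. That protection applies only if the right peak is recorded.

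This leaves the schedule. A window ending at the corresponding GDGT assumes that bridging always shortens retention on C18. The existing service presumably supports that rule for the isoprenoids, but nothing stated establishes it for a branched GMGT. The shift depends on how the bridge changes molecular shape and contact with the stationary phase, and the branched skeleton has shorter chains and far fewer methyl groups. There are also several brGMGT isomers at this mass, which need not elute together. Their order on this gradient cannot safely be predicted, and the window has no margin on the late side. Coelution with brGDGT-1a would clip the peak, and later elution would lose it altogether. Blanks would remain clean and duplicates would agree, while a non-detection would look entirely plausible in marine particulates.

The setting to check is therefore the brGMGT-1a retention window, because the inherited rule risks an unrecoverable false absence. Before the first batch, an extract known to contain the compound should be run with its SIM channel open throughout the gradient, and the window set around the peaks confirmed by MS/MS.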